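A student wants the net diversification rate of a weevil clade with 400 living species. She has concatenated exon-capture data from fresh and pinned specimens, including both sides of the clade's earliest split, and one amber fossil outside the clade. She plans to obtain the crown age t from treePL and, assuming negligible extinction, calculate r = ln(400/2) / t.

Date several differently aligned and filtered matrices, and calculate the rate from each.

Question 1: Why would converting one bootstrap interval into rates fall short?

Answer: All its replicates share the same processing. The age scales roughly with crown depth relative to calibrated node depth, which the treatment of outgroups and incomplete specimens can alter even when relationships hold. Because r varies as 1/t, an age half again as old would cut the rate by a third.

Question 2: Which analyses should she run?

Answer: She should cross at least two alignment methods, one codon-aware, with three thresholds, such as 15%, 50% and 80% of genes per specimen. Specimens defining the crown and calibrated nodes must stay. Keeping the amber calibration constant, she should estimate branch lengths, cross-validate smoothing and date bootstraps for each combination.

Question 3: What should she report?

Answer: She should give every age and rate with its interval, favor one on data quality, and feature the overall sensitivity range. Too little is known to predict the direction of any shift without these runs.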